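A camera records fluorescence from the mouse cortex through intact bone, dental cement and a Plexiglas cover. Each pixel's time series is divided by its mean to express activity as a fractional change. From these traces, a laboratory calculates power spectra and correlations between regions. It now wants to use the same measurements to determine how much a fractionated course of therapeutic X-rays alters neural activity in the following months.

Complete the irradiation before attaching any window, and use separate unirradiated mice as the reference. The reason follows from what reaches the camera.

Let the cortex emit F₀ + ΔF. With transmission a and background B, the camera receives a(F₀ + ΔF) + B, so

measured ΔF/F = aΔF/(aF₀ + B) = k × ΔF/F₀, where k = aF₀/(aF₀ + B).

If B is zero, attenuation cancels. Otherwise, falling transmission or rising background lowers k. Amplitude scales by k and power by k², so losing a quarter of the amplitude removes nearly half the power. Blur flattens local signals further. Independent noise adds variance without adding covariance, so worsening signal-to-noise also draws correlations toward zero.

X-rays can degrade an implanted Plexiglas and cement assembly. The measured after-to-before amplitude ratio then equals the neural ratio multiplied by k(after)/k(before). Dividing by the sham ratio cannot remove the radiation-induced part of that factor, because sham windows receive no dose. Keeping every window unexposed removes it by design, which gives this procedure.

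1. Allocate age-matched animals randomly to X-rays or sham anesthesia, without baseline imaging.
2. For a 30 Gy course, deliver ten weekday fractions of 3 Gy, ending on day 0.
3. Attach all windows at roughly days 7–14, as scalp condition and weight permit. This timing is unvalidated.
4. Allow recovery, followed by a week of head-fixation training.
5. Record both cohorts at about days 28, 56 and 84, matching animal and window ages.
6. Monitor raw fluorescence, reflectance and vessel sharpness each time with unchanged settings.
7. Correct for hemoglobin absorption before comparing spectra and networks.

Because k does not depend on temporal frequency, uniform loss suggests optics, while band-specific loss above the noise floor favors biology.

The algebra gives only the expected direction of bias. The damage is poorly documented and unquantified, and may not occur with glass or lower doses. To test your preparation, track exposed and sham window optics in living animals throughout follow-up.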